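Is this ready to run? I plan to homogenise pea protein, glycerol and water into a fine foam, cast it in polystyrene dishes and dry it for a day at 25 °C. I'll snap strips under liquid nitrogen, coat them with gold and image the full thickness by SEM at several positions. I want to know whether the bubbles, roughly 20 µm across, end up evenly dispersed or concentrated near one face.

Best answer: People often worry about squashing the pores during sectioning, but snapping the film frozen avoids dragging a blade through it.

You are, however, using an image of topography to locate one phase within another. That can fail when two solids meet without leaving a step or change of texture. It is probably why protein–wax films can look unlayered in fracture SEM even with wax collected at both faces, and why they need lipid-stained sections and a look at each surface before being called dispersed.

For that mistake to happen, there must be a second solid that can pass for protein. Your recipe has no wax, and the phase you are locating is air. A bubble opened by the fracture leaves a cavity, which is exactly what SEM shows well. A layer of bubbles would appear as a band of cavities.

Run it as written. Keep track of which edge was the air side, and compare the pore fraction at the top, middle and bottom.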